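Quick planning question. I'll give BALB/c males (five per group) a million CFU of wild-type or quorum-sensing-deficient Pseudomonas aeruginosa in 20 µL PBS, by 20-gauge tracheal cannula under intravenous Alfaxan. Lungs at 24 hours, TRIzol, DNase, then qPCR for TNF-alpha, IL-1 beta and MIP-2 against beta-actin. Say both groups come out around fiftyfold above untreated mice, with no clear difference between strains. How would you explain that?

I start with what these transcripts respond to. TNF-alpha, IL-1 beta and MIP-2 are induced when macrophages, epithelium and incoming neutrophils sense bacterial components, particularly LPS and flagellin. A quorum-sensing mutant still carries those, and both groups receive a million organisms. If quorum sensing contributed nothing to this response, I would still expect strong induction in both.

Could the procedure produce the signal instead? Untreated mice have had no anaesthetic, cannula or PBS, so the comparison includes all three. But to explain the result, brief anaesthesia and 20 µL of saline would have to hold whole-lung transcripts tens of times above baseline a day later. Clean instillation usually causes mild, transient inflammation, far below that from this bacterial dose. A PBS-instilled group would measure that contribution, but I doubt it would change the interpretation.

I also wonder what whole-lung RNA could hide. Recruited neutrophils contribute both cytokine transcripts and beta-actin, so the ratio reflects cell composition as well as expression per cell. That could shift the fold change modestly, but it would hardly create a fiftyfold rise or conceal a very large strain difference. A modest difference, or one emerging later as the mutant is cleared, could go unseen.

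I would explain the result as a real innate response to bacterial components shared by both strains, with quorum sensing not needed for strong induction of these three transcripts at this dose and at 24 hours. I wouldn't conclude that the strains are equally virulent, because quorum-controlled proteases and other secreted products can alter tissue damage, persistence and cytokine protein levels without much changing these mRNAs. If that is your next question, lung colony counts and lavage protein would be more informative.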